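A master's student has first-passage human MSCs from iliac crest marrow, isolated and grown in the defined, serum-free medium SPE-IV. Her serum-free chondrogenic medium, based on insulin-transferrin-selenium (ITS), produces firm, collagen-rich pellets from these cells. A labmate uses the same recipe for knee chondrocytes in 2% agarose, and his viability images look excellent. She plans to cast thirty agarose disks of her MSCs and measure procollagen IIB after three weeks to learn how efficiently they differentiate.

Question 1. Do the pellets and the labmate's gels establish that her medium is suitable?

They do not, because neither tests her cells in agarose. Marrow MSCs raised without serum can die there by about day 10, even though the same medium sustains both pellets and embedded chondrocytes. Loss of attachment and cell contact is a possible but unproven explanation.

Question 2. What should she change?

She should include 5 mL of SPE-IV in every 100 mL of complete induction medium, from casting until harvest. This supports survival and still lets the cells become chondrogenic. Because nobody has identified the protective component, she cannot count on the albumin in ITS+ to do the same job.

Question 3. How can she tell whether the change helped?

Support is limited to one laboratory and one dose, so she should grow disks with and without SPE-IV and compare live/dead staining around day 10. The disks must remain undigested, since releasing the cells may itself kill them. At day 21, she should score procollagen IIB among live cells only.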